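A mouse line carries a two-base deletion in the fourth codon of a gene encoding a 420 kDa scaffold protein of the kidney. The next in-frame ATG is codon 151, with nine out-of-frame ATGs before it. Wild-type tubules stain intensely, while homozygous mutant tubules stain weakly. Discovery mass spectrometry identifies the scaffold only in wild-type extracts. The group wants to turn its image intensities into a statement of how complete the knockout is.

Start with what the camera records. An unsaturated mean intensity is background, B, plus a signal assumed proportional to protein. If wild type contributes signal S and the mutant retains a fraction f, then

W = B + S, and M = B + fS.

These two equations have three unknowns. Calling the mutant background solves them only by assuming f = 0, which is the very thing in question.

Nothing in hand justifies that assumption. A message frameshifted so early can escape nonsense-mediated decay and yield protein, probably by downstream initiation, even past nine out-of-frame ATGs. Peptide identifications are not proportional to abundance and can fall to zero while protein remains.

The missing equation must come from an independent null with no transcript, for which N = B. Subtraction gives M − N = fS and W − N = S, so

f = (M − N)/(W − N).

To obtain and interpret these terms:

1. Run qRT-PCR on the mutant. Normal or raised mRNA keeps translation plausible.
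2. Map the epitopes and domains retained from codon 151. Skipping 150 codons removes about 150 × 0.11 = 16.5 kDa, easily missed at this size.
3. Check that several antibodies give signal in the expected tubules and compartment.
4. Delete the gene, confirm that its transcript is absent, and check the locus for rearrangements.
5. Stain all three genotypes together. This is the decisive step. Add overexposed views of the normally brightest tubules for inspection.
6. Calculate f from unsaturated images. If M and N are indistinguishable across replicates, the weak stain can be called background.

Be prepared for f up to about 0.1, although that guide rests on a single protein, and others may leak more or not at all. Until N is available, estimate B by omitting primary antibody and report strongly reduced expression with possible residual protein.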